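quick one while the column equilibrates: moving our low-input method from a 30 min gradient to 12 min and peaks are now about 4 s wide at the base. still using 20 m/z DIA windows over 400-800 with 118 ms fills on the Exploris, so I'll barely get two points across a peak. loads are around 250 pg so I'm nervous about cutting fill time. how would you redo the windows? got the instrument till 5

Keep the 118 ms fills and use five 60 m/z windows over 450 to 750. With MS2 and one MS1 at 60k, the cycle should be about 0.8 s, giving five points per peak. At 250 pg you're short of ions, so wider windows usually cost less than shorter fills. Keep the AGC target high enough to use the full fill time.

There are two alternatives worth testing:

- Four 100 m/z windows retain 400 to 800 and give about six points, with more interference. This is better if trimming the range loses too many precursors.
- Ten 40 m/z windows, with an MS1 after every three or four, give six or seven MS1 points. Spectra are cleaner, but you must quantify on MS1 because fragments remain undersampled.

Before 5, run your current method once and these three in triplicate, interleaved. That's about three and a half hours at 20 minutes per injection, so drop the last option if time is short. Check the real cycle time in the first file, then choose by proteins with CV below 20%.

If your 30 minute results are handy, set variable window edges to hold equal numbers of precursors. If everything quantifies poorly, try an 18 minute gradient with the five windows.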